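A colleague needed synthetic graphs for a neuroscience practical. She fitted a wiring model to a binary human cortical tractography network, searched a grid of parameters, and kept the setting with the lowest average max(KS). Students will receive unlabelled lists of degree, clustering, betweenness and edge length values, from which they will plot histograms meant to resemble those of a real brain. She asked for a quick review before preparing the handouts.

Keep the setting she chose and prepare the handouts. Her procedure suits the job: for each of the four measures, find the largest gap between the synthetic and empirical cumulative distributions, take the greatest of those four gaps, and minimize it over the grid.

That score causes trouble when a low value is taken to mean that connections and hubs are in their anatomical places. It responds more to misplaced short edges than to misplaced long ones, although the long ones have more influence on which regions become hubs. A claim about anatomy would therefore need separate measurements of long-edge recovery and regional degree agreement.

Her students, however, get unlabelled values and draw histograms. Nothing in the exercise depends on which region has which degree, and a graph with its hubs in the wrong lobe will serve perfectly well if the distributions match. Distributional agreement is exactly what she optimized. She can overlay the synthetic and real histograms as an ordinary check of fit, record the parameters, and export the lists.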